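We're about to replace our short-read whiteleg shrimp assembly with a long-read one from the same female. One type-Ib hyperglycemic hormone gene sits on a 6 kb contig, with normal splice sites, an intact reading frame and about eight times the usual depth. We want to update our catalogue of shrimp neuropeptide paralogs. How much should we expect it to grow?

Excess depth says that a sequence is repeated, but a short contig can't show how far the repeat extends. When a gene is embedded in a much larger unit, resolving that unit produces another gene model for each copy.

You may well get about eight models, each at normal depth. Yet your host catalogue might gain nothing, and could even lose the original entry, because this species has a multicopy endogenous nimavirus bearing such a gene. Accepting all eight could turn one viral gene into a shrimp subfamily, and good splice sites and reading frames are no protection.

Before adding them, align their new, longer flanks with each other and with the viral sequence. Follow any similarity to its ends, allowing for about 280 kb. Divide the element's total nonoverlapping matched length by its consensus length, and see whether that also comes to about eight. Then check each model's position, and catalogue those within the virus separately from the shrimp's paralogs.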